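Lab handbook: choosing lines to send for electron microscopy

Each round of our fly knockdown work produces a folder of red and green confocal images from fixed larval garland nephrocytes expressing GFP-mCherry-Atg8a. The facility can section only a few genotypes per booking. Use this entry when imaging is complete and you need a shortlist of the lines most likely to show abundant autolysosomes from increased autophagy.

Garland nephrocytes lose reporter fluorescence as autophagy increases, probably because they degrade the protein very quickly. They offer neither large, countable autophagosomes nor consistent mCherry, so shortlisting the spottiest lines could waste the booking on blocked cells.

1. Compare only samples with matching driver, temperature, UAS count and unsaturated imaging settings, because each affects brightness.
2. Record whole-cell mean GFP minus background in a standard plane, since thresholding would discard the faint signal you need.
3. Average cells per larva under one selection rule, because animals are the replicates.
4. Divide each average by the neutral-control mean to put all lines on one scale.
5. Require Tor RNAi to score below one and Atg5 RNAi above one. Other groups have had mixed success, so each round needs this check.
6. Shortlist the lines reproducibly furthest below one, because the dimmest are the best candidates for increased autophagy.
7. Test those lines with plain GFP to expose changes due to synthesis or cell size, then submit them with a neutral control so that vesicle abundance can be compared.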